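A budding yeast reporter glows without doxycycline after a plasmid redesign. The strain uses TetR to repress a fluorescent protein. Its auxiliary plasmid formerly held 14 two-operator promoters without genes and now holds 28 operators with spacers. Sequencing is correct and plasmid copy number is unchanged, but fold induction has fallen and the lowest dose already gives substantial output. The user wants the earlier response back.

The likely cause is stronger TetR sequestration. Operators freed from promoters tend to compete better for repressor, so preserving their number can produce all three symptoms.

To fix this, shorten the new array, trying 7, 14 and 21 operators. Measure these alongside both 28-site plasmids and the empty backbone, adding lower doxycycline doses. Select the shortest array that restores acceptable background, midpoint and fold induction. This ranking comes mainly from TetR in E. coli, with limited support in yeast, so use the two 28-site plasmids to confirm it in your strain.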